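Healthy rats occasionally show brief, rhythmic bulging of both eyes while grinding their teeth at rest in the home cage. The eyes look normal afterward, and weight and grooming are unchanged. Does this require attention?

No, this is normal behavior known as eye boggling, and the tooth grinding is called bruxing. Part of a rat's jaw musculature runs through the orbit behind the eye, so vigorous grinding moves both eyes in and out. It is common in relaxed rats and needs no treatment or exclusion from experiments.

Rats can also grind their teeth when stressed or in pain, but brief episodes at rest with normal weight and grooming are reassuring. Routine checks are enough, and you need only call the veterinarian if you see any of the following.

1. Bulging persists between episodes or affects just one eye.
2. An eye becomes cloudy, is held shut or develops increasing red staining around it.
3. Grinding comes with hunching, drooling, overgrown incisors or weight loss.

If you score grimace or eye opening, wait until an episode has passed, since boggling distorts both measurements.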